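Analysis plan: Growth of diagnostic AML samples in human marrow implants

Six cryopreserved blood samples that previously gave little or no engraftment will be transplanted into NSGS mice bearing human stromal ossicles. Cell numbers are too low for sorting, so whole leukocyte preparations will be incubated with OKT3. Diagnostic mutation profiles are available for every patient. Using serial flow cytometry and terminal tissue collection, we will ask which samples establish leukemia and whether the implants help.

Human cells recovered from these mice can be patient T cells as well as leukemia, and the balance depends partly on the injection route. Brief OKT3 treatment that controls T cells intravenously can fail inside an ossicle or bone. Graft-versus-host disease may then end follow-up before slow AML emerges. We will therefore inject intravenously, which seeds ossicles about as well and requires no irradiation.

1. Ossicles will mature for 4–8 weeks before transplantation.
2. Leukocytes will receive 1 µg OKT3 per million cells for 15–30 minutes and will not be washed.
3. Each mouse will receive 0.4–1.0 million cells by tail vein. Mice without ossicles will receive the same preparation to measure the niche's contribution.
4. We will record weight and clinical signs regularly, and stain blood monthly for human CD45, CD3, CD33, CD34 and CD14.
5. Engraftment will mean at least 1% human CD45-positive cells bearing CD33, CD34 or CD14. T-cell expansion will mean at least 1% bearing CD3 and will trigger closer welfare checks.
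6. Harvest will occur at about 30 weeks, or earlier at humane endpoints. Each ossicle will be analyzed apart from mouse marrow, since weak grafts may be absent from blood.
7. Sorted blasts will be tested for patient mutations, and variant allele frequencies will be compared between input cells and replicate mice.

Animals lost early to T-cell disease without detectable leukemia will be reported as inconclusive. Some samples may fail despite full follow-up. Any amendment requiring local injection will also require physical T-cell depletion or blast purification.

Support for this route comes from few samples, and other laboratories report mixed results. We will check CD3 expansion in the first cohort before enrolling the remainder, using a weak sample because vigorous AML could conceal surviving T cells.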